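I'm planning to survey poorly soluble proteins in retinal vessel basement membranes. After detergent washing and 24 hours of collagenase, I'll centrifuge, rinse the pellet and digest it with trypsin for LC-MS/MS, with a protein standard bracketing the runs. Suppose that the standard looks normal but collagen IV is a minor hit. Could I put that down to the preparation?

A failing instrument is the first thing people would suspect, and a normal standard answers that.

It is often hasty to blame processing for a weak signal, because durable pieces of an abundant target can remain detectable. In whole collagenase and trypsin digests of these membranes, collagen IV still supplies roughly 13–21% of matrix peak area, probably from its resistant NC1 domains.

Those pieces have to reach the instrument, however. Collagenase releases NC1 domains and helical fragments into solution, and you analyse only the rinsed pellet. So yes, weak collagen IV would be an ordinary consequence of your preparation. Proceed as planned, and describe the results as the composition of the collagenase-insoluble fraction.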